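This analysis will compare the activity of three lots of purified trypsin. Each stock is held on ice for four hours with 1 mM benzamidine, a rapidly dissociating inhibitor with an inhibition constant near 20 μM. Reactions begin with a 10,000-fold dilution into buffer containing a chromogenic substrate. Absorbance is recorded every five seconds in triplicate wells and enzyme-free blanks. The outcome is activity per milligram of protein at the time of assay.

Dilution will serve as time zero. A separate recovery experiment matters when an inhibitor is withdrawn from cells, where activity can remain low despite fresh medium. These reactions contain no cells to retain or respond to the drug, and benzamidine falls to a known 0.1 μM. The relative rate is therefore at least 1/(1 + 0.1/20), or about 99.5%.

We will fit the initial linear slopes without a lag term, subtract blanks, convert absorbance to product formed, and divide by protein mass. Each lot's mean and standard deviation will be reported.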